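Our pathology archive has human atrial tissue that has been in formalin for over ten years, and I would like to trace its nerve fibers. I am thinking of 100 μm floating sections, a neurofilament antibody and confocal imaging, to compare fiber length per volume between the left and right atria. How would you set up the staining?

Begin with expendable sections. In brain stored this long, some antibodies give weak or shallow labeling after one incubation, and further doses of primary improve it. That is a reason to test human heart, where I cannot promise the same response. An unlabeled interior would make you underestimate fiber length.

Place three adjacent sections in PBS under a 30-watt ultraviolet lamp for 18–24 hours, which lowers autofluorescence in brain. Dilute the antibody as usual in PBS with 0.3% Triton X-100 and 2% horse serum. Give the first section one 72-hour incubation at 4 °C, the second three with fresh antibody each time, and the third no primary. Wash, then give each two 2-hour secondary incubations. The longer schedule works for 100 μm brain sections, though it may be more than is needed.

Examine the surface and center under identical confocal settings. If both stains are poor, try retrieval or another antibody. Otherwise, choose three rounds if fibers are clearer against the muscle, and one if it shows them equally well.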